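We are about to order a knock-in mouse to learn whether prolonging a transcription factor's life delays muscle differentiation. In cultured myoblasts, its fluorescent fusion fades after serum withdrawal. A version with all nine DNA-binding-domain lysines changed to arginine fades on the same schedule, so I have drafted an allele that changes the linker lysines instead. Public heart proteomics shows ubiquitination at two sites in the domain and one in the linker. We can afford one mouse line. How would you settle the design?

Substitutions in one protein can cancel each other's effects, so a heavily mutated domain can give normal turnover while containing a change that would be stabilizing alone. Your nine-site result therefore cannot justify choosing the linker. How often this happens is unknown, but you can check your protein in myoblasts before ordering.

Make each of the three reported sites a separate arginine mutant, and make a fourth construct combining them. Heart data are a reasonable guide even though the tissue differs. Leave the other domain lysines untouched.

Measure abundance against wild type before withdrawing serum and in cells kept in growth medium. Include the nine-site mutant. A weak starting signal would make its fading even less informative, though a normal one would not clear the domain.

Next, count cells retaining signal at matched differentiation stages in independent lines. If the triple persists, compare its likeliest site alone with the remaining pair. If no single works, try pairs.

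Order the smallest change that gives reproducible persistence with normal localization and photobleaching recovery.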